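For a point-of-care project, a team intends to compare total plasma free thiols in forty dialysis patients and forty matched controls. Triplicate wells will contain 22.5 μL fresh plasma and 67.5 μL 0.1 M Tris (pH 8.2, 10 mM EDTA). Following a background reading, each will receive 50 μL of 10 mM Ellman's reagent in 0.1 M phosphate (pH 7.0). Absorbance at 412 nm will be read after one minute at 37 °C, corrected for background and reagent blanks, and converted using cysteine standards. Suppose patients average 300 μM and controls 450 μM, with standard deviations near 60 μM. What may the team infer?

The obvious reading is that the dialysis patients have about one-third less free thiol in their plasma. The difference is 150 μM with a standard error of about 13 μM, giving a 95% confidence interval of roughly 125 to 175 μM, far beyond sampling noise.

What could undo this is the short incubation. Most plasma thiol is Cys34 of albumin, which reacts with Ellman's reagent more slowly than the cysteine standard, so an unfinished reaction would give low values. Here, however, the reagent is at about 3.6 mM in the 140 μL well, against roughly 50 to 70 μM thiol, an excess of fiftyfold or more. The mixture is also mildly alkaline and at 37 °C. Even a modest rate constant of a few tens per molar per second gives a half-time of roughly ten seconds or less, so the reaction should be close to complete at one minute. Consistent with that, 450 μM is within the usual range for healthy plasma. Any remaining shortfall of a few percent would affect both groups and could not create a gap of one-third.

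The straightforward reading therefore holds. The team may infer that total plasma free thiol concentration is substantially lower in these dialysis patients than in matched controls, by about 150 μM or 2.5 standard deviations, and that the one-minute assay readily detects this group difference.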